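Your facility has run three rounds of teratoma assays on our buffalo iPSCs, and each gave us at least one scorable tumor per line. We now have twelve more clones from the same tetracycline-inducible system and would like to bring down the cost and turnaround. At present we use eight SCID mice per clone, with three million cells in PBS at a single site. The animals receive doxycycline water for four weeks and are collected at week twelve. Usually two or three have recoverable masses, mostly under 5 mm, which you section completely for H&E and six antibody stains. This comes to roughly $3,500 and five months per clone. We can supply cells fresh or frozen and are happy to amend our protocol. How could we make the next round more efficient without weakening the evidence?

Most of your mice currently yield nothing, and I'd look first at the doxycycline schedule. Transgene-dependent grafts can shrink within days of withdrawal, so four weeks on may build little tissue and eight weeks off may lose most of it. Check any caliper records for shrinkage after week four.

Before injecting, check karyotypes and withdraw doxycycline in culture, assessing endogenous pluripotency markers and embryoid body differentiation. Prioritize clones that tolerate withdrawal, which can use the ordinary assay.

For dependent clones, continue doxycycline until tumors approach 10 mm, within humane limits, allowing roughly two months. I'd use 625 mg/kg chow started a few days before injection, which avoids frequent water changes. Then withdraw, measure daily and collect a week later, sooner if they halve or reach 5 mm.

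To improve take, I'd supply fresh cells, pretreated with 10 µM Y-27632, for injection as small clumps in cold 50% Matrigel. Keep three million per site, but use both flanks of three NSG mice per clone.

The timing is uncertain for buffalo cells, so pilot both schedules with one proven clone and two new ones, then run the rest together. If take stays poor, kidney capsule or testis grafts are worth the surgery, so include them in the amendment.

For histology, start with H&E at three levels, cutting deeper only when a germ layer is missing. Short withdrawal may leave tissue immature, so keep βIII-tubulin, smooth muscle actin and SOX17 for those grafts and any ambiguous tissue. Confirm buffalo origin of the stained cells and transgene shutdown in one tumor per clone. The standard remains three graft-derived germ layers, though passing doesn't establish complete reprogramming.

If the pilot holds, that takes you from 96 mice to about 45 with far fewer slides, and batching and earlier collection should both save time.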